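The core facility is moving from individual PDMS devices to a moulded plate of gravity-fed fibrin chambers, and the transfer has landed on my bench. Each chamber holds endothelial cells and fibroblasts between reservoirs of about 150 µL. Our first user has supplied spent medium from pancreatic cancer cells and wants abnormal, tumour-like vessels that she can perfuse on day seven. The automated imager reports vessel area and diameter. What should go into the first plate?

Letting the imager select the biggest vessels would steer me towards too much spent medium. These networks still assemble themselves in fibrin, so at half strength or above I should expect extreme shapes and undependable flow. My selection rule will be altered shape plus consistent 70 kDa dextran transit at 168 hours.

One-third is my working dose. Since its basis is qualitative and limited to one colorectal line, columns will receive zero, one-sixth, one-quarter or one-third, with corresponding cell-free medium controls. Dosing starts at 48 hours, with supplements corrected for dilution.

Rows will separate the growth factor schedules. My default rows lose added VEGF and FGF after 24 hours, because that is the regimen under which one-third is known to work. The others keep both, which can support perfusable unconditioned vessels and might suit this plate.

These tiny reservoirs probably need fresh medium daily. I will reverse flow at each change, aiming for a few micrometres per second through the gel. Any fraction that loosens gels or stops dextran is too high.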